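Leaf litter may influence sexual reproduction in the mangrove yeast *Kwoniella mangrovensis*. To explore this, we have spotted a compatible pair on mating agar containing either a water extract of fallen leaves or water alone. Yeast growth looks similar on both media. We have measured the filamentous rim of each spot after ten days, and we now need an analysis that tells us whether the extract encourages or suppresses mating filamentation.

We will first determine when filaments appear among well-separated cells in the interior of a thinly spread cross. For this, slides will carry a film of each medium, and identical dilutions of a 1:1 partner mixture will be run down them by tilting. A pilot will identify a sparse density at which untreated cells still filament, and a time at which they have hardly started. We will observe then and twice afterward, holding moisture, temperature and light equal. The score will be filaments per microcolony in interior fields of matching density.

The extract will count as stimulatory if filaments come sooner and are more numerous, and as inhibitory if they come later and are scarcer.

Rim measurements will be secondary because an accelerated response can look feeble afterward. In the related *Cryptococcus neoformans*, a cross freed from a repressor can filament at around 8 hours and still end with the smaller rim. That pattern is not found consistently between laboratories and may not extend to extracts or this yeast. We will check by following spots and slides side by side.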